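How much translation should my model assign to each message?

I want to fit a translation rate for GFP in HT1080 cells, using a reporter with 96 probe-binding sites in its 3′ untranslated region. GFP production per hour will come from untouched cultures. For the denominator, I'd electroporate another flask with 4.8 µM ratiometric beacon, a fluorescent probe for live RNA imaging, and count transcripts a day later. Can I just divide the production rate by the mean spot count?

Not with that denominator. In this HT1080 reporter line, 1.6–4.8 µM beacon raises reporter mRNA and protein at 24 hours, so your two numbers would describe cells in different states. Use 0.4–0.8 µM, which detects transcripts equally well without noticeably shifting expression. Count early, since at 0.8 µM the share of spots missed, relative to fixed-cell hybridization, grows from about a quarter at 5 hours to over half at 24. Missed transcripts inflate your rate. Load 0.8 µM, count 30 minutes to 5 hours afterward, and divide by that mean.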